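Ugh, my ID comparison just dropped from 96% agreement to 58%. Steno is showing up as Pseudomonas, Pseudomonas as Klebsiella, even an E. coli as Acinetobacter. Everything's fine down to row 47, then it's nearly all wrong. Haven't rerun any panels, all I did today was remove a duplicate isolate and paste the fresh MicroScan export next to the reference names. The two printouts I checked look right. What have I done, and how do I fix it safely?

You've almost certainly shifted the two lists by one row. The duplicate is probably gone from your reference list but still in the fresh export, so from row 48 each isolate is being compared with its neighbour's result. The printouts look right because the identifications are fine, and you shouldn't need to rerun any panels.

Save a copy before touching anything, then compare the isolate numbers on both sides across rows 46 to 50. If each result belongs to the reference name one row above, and the export runs one row longer, that confirms it. A shift the other way means the export is missing an entry. If there's no consistent offset, the export is probably in a different order.

Rather than nudging cells into place, recover yesterday's reference list from version history or a backup, since deleting a single cell could have separated names from their own isolate numbers. Put that list and the untouched export on separate sheets, and match by isolate number. With numbers in column A and organisms in column B, use =XLOOKUP(A2,Export!A:A,Export!B:B,"Missing"), or =VLOOKUP(A2,Export!A:B,2,FALSE) in older Excel. If the export has no isolate numbers, export it again with them included. Failed matches usually come from stray spaces, lost leading zeros or numbers stored as text.

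Both formulas return only the first match, so check for repeats with =COUNTIF(Export!A:A,A2). Decide which result counts by a fixed rule, such as the first valid run, and mark the duplicate as excluded in its own column so that it drops out of the calculation without being deleted.

Finally, check rows 47 and 48, the last row and any remaining disagreements against their printouts. Agreement should come back to about 96%.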